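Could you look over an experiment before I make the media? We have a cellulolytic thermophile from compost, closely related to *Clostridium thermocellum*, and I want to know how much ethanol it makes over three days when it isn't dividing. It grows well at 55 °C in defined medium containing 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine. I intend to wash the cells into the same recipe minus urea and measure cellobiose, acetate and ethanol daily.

Dropping urea is the customary way to halt growth, but in *C. thermocellum* it also stalls fermentation after about a day, stranding roughly half the sugar. Ammonium may be needed to activate pyruvate-forming enzymes. Your isolate could therefore look much less capable than it is.

I would keep the urea and restrict sulfur. Leave out sodium sulfate, lower cysteine to 0.01 g/L, and exchange bulk sulfate salts for chlorides. Deoxygenate thoroughly without adding sulfide. Resuspend anaerobically washed cells at OD600 0.6 to 0.7, allow about one doubling, and start the clock when the OD levels off. Include complete-medium and sugar-free controls.

Add glucose and lactate to your measurements. Subtract half the moles of glucose released from the moles of cellobiose consumed, and base yields and rates on that difference. Give rates for each interval, since activity is likely to fade quickly at 55 °C.

This recipe has limited support even in *C. thermocellum*, and relatives may differ. Pilot it beside your urea-free bottles, checking which keeps fermenting past 24 hours without growing.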